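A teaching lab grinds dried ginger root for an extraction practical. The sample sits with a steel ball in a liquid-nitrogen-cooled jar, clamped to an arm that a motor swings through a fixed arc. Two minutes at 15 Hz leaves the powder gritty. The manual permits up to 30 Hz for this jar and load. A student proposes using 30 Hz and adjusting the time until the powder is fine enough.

Particle size can be smallest at an intermediate rate when a cryogenic mill drives its impactor magnetically. In such mills, extra time may not make up for too high a rate, so rates are compared before durations.

**1. Does that concern apply to the ginger?**

No. The suspected, though untested, cause is that the field reverses before the impactor finishes its stroke. Here a motor swings the whole jar through the same arc at every frequency, and no field drives the ball.

**2. Is the student's proposal sound?**

Yes. Faster shaking in this kind of ball mill generally gives harder and more frequent blows. The highest permitted frequency is a sensible starting point, and settings from a magnetic mill should not be copied.

**3. How should the student choose the time?**

Precool as the manual directs, then grind equal loads at 30 Hz for 1, 2, 4 and 6 minutes, pausing to keep them cold. Measure each powder, take the shortest time that meets the requirement, and confirm it with a fresh load.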